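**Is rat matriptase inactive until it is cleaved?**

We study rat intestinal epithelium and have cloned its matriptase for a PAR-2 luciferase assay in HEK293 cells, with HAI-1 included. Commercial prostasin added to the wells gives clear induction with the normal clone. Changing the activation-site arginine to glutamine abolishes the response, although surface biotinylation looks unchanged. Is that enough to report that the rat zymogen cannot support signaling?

**Best answer:** Not yet. Uncleavable matriptase can ignore soluble prostasin even while wildtype responds, yet reach roughly wildtype signaling when the cells make membrane-anchored prostasin themselves.

Replace the purchased enzyme with 100 ng of full-length, active prostasin plasmid per well in a 24-well transfection, leaving HAI-1 unchanged. Include inactive-prostasin and dead-matriptase controls, and normalize to wells with the same prostasin but no matriptase. A signal requiring both active sites means cleavage is dispensable here.

This behavior is established for only one mutant, so run both formats together with your rat clone.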